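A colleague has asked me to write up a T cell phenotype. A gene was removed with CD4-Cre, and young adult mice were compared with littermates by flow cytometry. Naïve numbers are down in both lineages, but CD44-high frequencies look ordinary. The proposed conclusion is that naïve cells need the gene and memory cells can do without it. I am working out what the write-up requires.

Genotype the surviving cells before claiming that they tolerate gene loss. My first suspicion is that a few cells escaped Cre and expanded into the vacant space, becoming CD44-high. Neither youth nor ordinary frequencies rule that out. I need genomic PCR distinguishing intact from deleted alleles in sorted naïve cells and both CD44-high subsets, separately for CD4 and CD8, with qPCR wherever both bands appear. Undeleted survivors would mean that mutants were lost or outcompeted, leaving their capacity for memory untested. Until then, I will describe surface phenotype only.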